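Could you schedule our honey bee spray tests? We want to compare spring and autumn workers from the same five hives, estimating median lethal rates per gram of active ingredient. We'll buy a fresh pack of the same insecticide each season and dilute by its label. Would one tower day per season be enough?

Your supply changes exactly when your season does. Nominally identical batches can differ, producing a jump that looks biological. Flour analysts see this when a new digestive enzyme lot, labelled just like the old, shifts their resistant starch readings. For you, a stronger autumn pack would make autumn bees seem more sensitive, and a weaker one could hide a real increase.

Pesticide contents can miss their labels by tens of percent, so please book analytical time ahead of each tower day. We'll assay three portions of each pack against a certified standard and set your dilutions from those values. On the day, we'll sample every stirred solution for analysis and weigh deposits before, during and after spraying. Compare the seasons using measured concentration multiplied by measured deposit.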